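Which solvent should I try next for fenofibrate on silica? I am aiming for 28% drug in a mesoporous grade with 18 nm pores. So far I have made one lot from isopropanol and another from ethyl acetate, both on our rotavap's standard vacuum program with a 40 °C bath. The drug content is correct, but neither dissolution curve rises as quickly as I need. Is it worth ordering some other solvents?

Boil the solvent off at atmospheric pressure first, since temperature can matter more than solvent choice. Keep your ethyl acetate, vent the rotavap, and evaporate at 77 °C until you see no liquid. Only then pull below 10 mbar for 30 minutes, and check residual solvent.

Your 40 °C program can leave crystals that slow release, probably because the drug comes out of cool solution before reaching the pores. A hotter bath under vacuum won't help, as the liquid still boils cool. Stay at 28% until you have measured the new lot's dissolution.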